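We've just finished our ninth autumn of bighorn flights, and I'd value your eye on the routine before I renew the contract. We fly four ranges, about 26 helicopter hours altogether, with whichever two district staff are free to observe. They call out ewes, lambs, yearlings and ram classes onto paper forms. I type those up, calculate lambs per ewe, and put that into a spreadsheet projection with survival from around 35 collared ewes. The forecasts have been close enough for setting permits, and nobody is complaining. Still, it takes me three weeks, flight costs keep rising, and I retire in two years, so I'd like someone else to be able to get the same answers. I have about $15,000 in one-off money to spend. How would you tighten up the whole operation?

The routine works, so I'd spend the money on making it repeatable.

1. Put about $8,000 into an R script that goes from raw counts to permit tables, checked against all nine years.
2. Then switch to R = lambs / (ewes + all yearlings) and compare forecasts, since observers often call a varying share of yearlings ewes. Project female lambs as 0.5 × R × (adult ewes + 2 × yearling females), all for the same autumn. The 2 restores yearling males, assuming equal numbers seen.
3. Spend $4,000 on a written protocol and photo training for a fixed observer pool, since changing observers is probably your largest avoidable error.
4. Use $2,000 for tablets with Survey123 and backup voice recorders, eliminating the typing.
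5. Keep $1,000 for handover. Have your successor shadow you next autumn and lead the following one.

Before signing, subsample past flights to see whether 20% fewer hours would have changed any permit decisions. If not, trim hours or fly the steadiest ranges in alternate years. Keep the collars, because forecasts are most sensitive to ewe survival.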